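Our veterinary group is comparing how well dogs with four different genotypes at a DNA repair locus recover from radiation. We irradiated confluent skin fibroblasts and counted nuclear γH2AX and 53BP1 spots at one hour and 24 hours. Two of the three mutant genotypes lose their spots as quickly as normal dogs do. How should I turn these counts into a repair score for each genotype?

Base the score on neutral comets, and include every genotype, especially the two that seem normal. Your spots reflect a shared damage signal, which some mutants may lose while breaks remain, so counts alone could invert the order.

Using one dose for both assays, measure mean tail moment immediately and 24 hours after irradiation, subtracting unirradiated controls each time. Repeat in three independent runs. Score by the 24-hour excess, and divide by the initial excess for the fraction unrepaired. Whether canine cells show this mismatch is uncertain, so look for tails persisting after the spots have gone.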